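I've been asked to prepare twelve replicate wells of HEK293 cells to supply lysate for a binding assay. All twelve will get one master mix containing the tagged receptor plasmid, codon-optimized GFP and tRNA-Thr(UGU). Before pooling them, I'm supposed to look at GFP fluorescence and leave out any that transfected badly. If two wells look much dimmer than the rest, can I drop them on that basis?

This tRNA boosts codon-optimized GFP in transiently transfected HEK293 cells, so brightness would mislead me about delivery if I were comparing wells given different amounts of it. But my wells all get one mix. The tRNA treatment is common to every well, and an unusually dim one still points to poor transfection.

The routine screen is therefore sound. I'll image all twelve at the same time with identical settings, subtract background, and compare each with its fellow replicates. Then I'll discard the clearly dim wells and pool the others.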